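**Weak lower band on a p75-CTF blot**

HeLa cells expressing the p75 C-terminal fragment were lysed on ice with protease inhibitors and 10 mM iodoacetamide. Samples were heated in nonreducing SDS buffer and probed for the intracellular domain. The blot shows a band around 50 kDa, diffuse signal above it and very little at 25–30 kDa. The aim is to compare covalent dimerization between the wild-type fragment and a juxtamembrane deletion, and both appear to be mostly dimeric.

**Likely cause:** Leaving out reductant can cost this fragment much of its monomer band, even after iodoacetamide treatment. Trapping in large aggregates is the probable, though unproven, explanation. This blot may therefore exaggerate the dimer's share.

**Remedy:** Prepare fresh aliquots of both lysates in SDS sample buffer with 1% β-mercaptoethanol, roughly 140 mM. That is enough to clear the diffuse signal while leaving the transmembrane Cys257 dimer standing. Ordinary 5% buffer may remove the dimer, and so may DTT. Hold heating and time in buffer constant.

**Verification:** Only one laboratory's experience supports this amount. Load the wild-type lysate at 0%, 1% and 5%, separated by blank wells because reductant diffuses. The right condition gives a cleaner lane, a distinct lower band and a persistent upper band. Use less if the upper band goes, or a little more if haze stays. A true Cys257 dimer disappears with complete reduction or the C257A mutation.

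**Reporting:** Give the percentage used, and present the ratios as a comparison between constructs prepared alike.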